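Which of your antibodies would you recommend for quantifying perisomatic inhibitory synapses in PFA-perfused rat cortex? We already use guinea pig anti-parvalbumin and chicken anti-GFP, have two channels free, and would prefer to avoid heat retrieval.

The pair I'd choose is mouse anti-VGAT and rabbit anti-GABA-A receptor alpha1. I'm not a supplier, but Synaptic Systems sells both, and neither host clashes with your guinea pig and chicken primaries. Count VGAT boutons apposed to alpha1 at the soma edge, then use parvalbumin to identify those from PV cells. Report total contacts too, and try gamma2 if many lack alpha1, since subunit composition varies.

Gephyrin (clone mAb7a, 1:500) is the customary marker, but I wouldn't require it here. It can be undetectable at a sizable minority of somatic PV synapses in mouse cortex, and rat may be similar.

VGAT and alpha1 usually work without heat retrieval, although receptor staining is sensitive to fixation:

- Keep postfixation in 4% PFA to one or two hours.
- Start at 1:1000 for VGAT and 1:500 for alpha1 on 40 µm floating sections, for 48 hours at 4 °C with 0.3% Triton and 5% serum.
- Use an anti-mouse secondary adsorbed against rat, and an anti-rabbit adsorbed against guinea pig.
- Image with a 1.4 NA objective, counting only at depths where staining is even.

If your tissue is already heavily fixed, try pepsin at 0.15 mg/ml in 0.2 M HCl for five to ten minutes at 37 °C, checking that GFP and parvalbumin staining survive.

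If you only need PV basket boutons, mouse anti-synaptotagmin 2 (znp-1, from DSHB) is a good alternative. Pair it with rabbit anti-NeuN if GFP doesn't outline your target cells.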